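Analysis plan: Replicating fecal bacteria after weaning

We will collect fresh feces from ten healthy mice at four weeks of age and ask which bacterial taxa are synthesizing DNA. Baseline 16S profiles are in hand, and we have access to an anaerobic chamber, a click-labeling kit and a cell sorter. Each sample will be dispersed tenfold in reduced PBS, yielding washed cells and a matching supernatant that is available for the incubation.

We will mix each supernatant 1:1 with reduced BHI broth containing hemin before adding cells. Although the supernatant alone seems more faithful to the gut, at this dilution it yields essentially no labeling. Half-strength broth retains fecal components while labeling comparably to pure broth.

Washed cells will be diluted 1:10 into this medium and held anaerobically with 20 µM EdU for three hours at 37°C. They will then be fixed in 40% ethanol, clicked with 5 µM far-red azide, washed and stained with SYBR Green.

Because the ratio has limited validation, a pilot will include pure broth. Labeling in that control alone will prompt us to revise the medium. The labeled fraction will be positives divided by DNA-stained cells, less the corresponding fraction in a clicked no-EdU control.

We will sequence starting material, incubated cells, sorted positives and sheath fluid, using incubated cells as the reference for enrichment. Our endpoint is replication potential in the supplemented medium. Taxa missing from the positive fraction will not be classified as nonreplicating.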